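Criteria drawn from ordinary positives undercount the unusual ones. That seems to connect both things I've been reading.

When single mammary cells are grown in gel, scoring only visible organoids misses progenitors that make small clones. Wells that look empty can yield colonies when replated. A population with smaller clones therefore seems to have fewer progenitors, even if it has just as many.

In malaria parasites, the protein that binds infected red cells to uninfected ones can be dismissed because non-binding parasites also transcribe it faintly. Meanwhile a bystander, possibly displayed on the same cells, passes the exclusivity test. In each case the mistake only shows when someone tests the rejects.

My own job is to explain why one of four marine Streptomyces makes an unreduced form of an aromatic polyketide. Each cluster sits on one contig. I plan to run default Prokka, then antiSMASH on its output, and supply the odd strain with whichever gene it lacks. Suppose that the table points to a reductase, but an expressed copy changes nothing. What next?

I'd have treated "not listed" as "not there", although listing has entry conditions that a real gene could fail. Prokka's particular condition is that a coding sequence mustn't overlap a predicted RNA, however dubious, on either strand. My blank cell could be an empty-looking well, with the reductase present all along. And as with the malaria bystander, I'd have spent my effort on the wrong explanation.

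Fortunately my rejects need no culturing, because the DNA still holds them. Before making another construct, I'll give antiSMASH all four unannotated assemblies with `--genefinding-tool prodigal`, since it won't call genes afresh on annotated records. I'll also search the odd strain with tblastn and inspect the expected position. If a full reading frame lies where Prokka shows only a tRNA, I'll rescore it as present with an annotation conflict.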